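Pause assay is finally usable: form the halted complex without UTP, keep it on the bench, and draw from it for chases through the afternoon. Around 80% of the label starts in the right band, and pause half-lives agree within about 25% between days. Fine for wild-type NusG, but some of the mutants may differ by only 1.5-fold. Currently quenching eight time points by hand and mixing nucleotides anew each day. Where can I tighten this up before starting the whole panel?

Start with the nucleotides. Pause lifetime often depends strongly on the concentration of the incoming NTP, so daily dilution errors go straight into your half-lives. Make enough chase mix for the whole panel from stocks checked by absorbance, and freeze single-use aliquots at −80 °C.

Next, run wild-type NusG in every session and express each mutant relative to it, which cancels much of the daily variation. Chase wild type first and last to see whether the complex ages. If it drifts, keep the stock on ice and prewarm each portion for the same time. Compare unchased samples from both times too, since trace UTP or misincorporation may let halted complexes creep on to later U positions. If longer bands build up, use purer NTPs or remove them with a gel filtration spin column after halting. Use a heat block for all chases, vary the mutant order, and include a no-NusG control.

Hand quenching is fine for half-lives above roughly 15 seconds. For faster pauses, lower the limiting NTP or the temperature. Spread your points over about three half-lives, normalise the pause band to total lane signal, and fit identically each time, allowing a plateau if some complexes never leave. The 80% starting purity is fine if it holds through the afternoon.

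Before the panel, run wild type against itself on three days. If those ratios stay within 10 to 15%, three or four independent replicates should resolve 1.5-fold. Use saturating NusG, and retest weak mutants at threefold higher concentration to separate poor binding from altered activity.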